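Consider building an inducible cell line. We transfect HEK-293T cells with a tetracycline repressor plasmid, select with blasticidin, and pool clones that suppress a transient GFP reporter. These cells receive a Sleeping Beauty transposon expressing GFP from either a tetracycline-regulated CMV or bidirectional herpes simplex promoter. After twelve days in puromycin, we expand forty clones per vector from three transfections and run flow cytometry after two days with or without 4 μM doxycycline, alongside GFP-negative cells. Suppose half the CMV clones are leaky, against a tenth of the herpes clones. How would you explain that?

We would attribute the difference to the vectors: the herpes promoter construct is more reliably kept off in these cells. The likely reason is that the CMV enhancer is exceptionally active in HEK-293T cells, so brief release of the repressor from its operators can produce detectable GFP. A promoter with lower basal activity gives less output during those lapses and stays below detection across more integration sites and copy numbers.

We might wonder whether the leaky clones simply inherited less repressor from the pooled host. Repressor levels probably do vary, and may help determine which individual clones leak. However, both vectors entered the same pool, and we sampled forty clones for each across three transfections. Low-repressor cells should therefore be similarly represented in both groups, and a chance imbalance is very unlikely to give twenty leaky clones against four.

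We would choose the herpes vector when a quiet uninduced state matters, and keep the clones that sit with the GFP-negative cells without doxycycline and give the strongest signal with it.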